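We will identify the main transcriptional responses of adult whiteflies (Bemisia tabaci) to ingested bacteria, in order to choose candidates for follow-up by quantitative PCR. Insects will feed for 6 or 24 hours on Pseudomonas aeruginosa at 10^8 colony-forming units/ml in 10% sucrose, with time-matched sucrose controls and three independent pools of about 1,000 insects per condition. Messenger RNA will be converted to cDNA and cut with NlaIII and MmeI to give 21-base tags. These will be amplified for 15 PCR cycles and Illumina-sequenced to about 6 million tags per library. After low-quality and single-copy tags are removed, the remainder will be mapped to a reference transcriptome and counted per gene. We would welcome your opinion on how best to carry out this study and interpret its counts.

From the whitefly's side, the experiment begins with removal from a leaf and a switch to a diet without amino acids. That will change transcription, but your time-matched controls experience it too. The more specific concern is that bacteria might deter feeding or pass poorly through the narrow stylets, so that you measure hunger. Intake would have to fall substantially for that to dominate. Your suspension holds about 100 cells per nanolitre, so a rough intake of tens of nanolitres offers thousands of cells, leaving room for considerable filtering. Sucrose supports little growth, but should leave plenty of cells and their immune-stimulating wall material over a day.

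By 24 hours, some insects may also be sick, adding injury responses to bacterial recognition. That remains a response to ingestion, and would seriously distort the pools only if many were dying. Collect live insects and freeze them immediately, since prolonged chilling or holding would start a new response.

I would go ahead as designed. Wash the bacteria free of medium, record survival and honeydew, and confirm uptake by plating a few surface-cleaned insects. Compare each treatment with its own time control, using uniquely mapped tags summed per gene and a negative binomial model across the three pools. Normalise for library size and composition, but not gene length. Six million tags gives about 60 counts at 10 per million, enough for the main responses, although transcripts without an NlaIII site will be missed and gut-specific changes diluted. Take well-expressed, consistently changed genes forward to quantitative PCR in fresh pools.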